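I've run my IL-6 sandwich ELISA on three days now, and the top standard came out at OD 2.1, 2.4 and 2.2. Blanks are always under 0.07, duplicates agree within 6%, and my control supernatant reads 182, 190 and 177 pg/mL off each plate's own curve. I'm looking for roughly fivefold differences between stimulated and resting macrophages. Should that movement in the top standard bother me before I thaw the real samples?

No, that movement is normal, and I'd go ahead and thaw the samples. Your top standard varies by about 7% between days, which small differences in room temperature or development time easily explain. Each plate's own curve corrects for that, and your control shows it working, with a between-day CV under 4%. A fivefold difference will be easy to see.

The main thing to plan for is dilution, because stimulated macrophages can make enough IL-6 to overshoot the curve many times over.

- Run resting supernatants neat or at 1:2. Try a couple of stimulated samples at 1:10, 1:100 and 1:1,000, then use whichever dilution lands in the middle of the curve for the rest.
- Keep matched resting and stimulated samples on the same plate, with a full curve and your usual control. Include unused culture medium as a background check.
- Thaw on ice, mix well and spin out debris. Make small aliquots at this first thaw so that any repeats have the same freezing history.

If a sample reads above the top standard, dilute it and rerun it. If resting samples fall below the lowest standard, report them as below the quantification limit and give the fold change as a minimum.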